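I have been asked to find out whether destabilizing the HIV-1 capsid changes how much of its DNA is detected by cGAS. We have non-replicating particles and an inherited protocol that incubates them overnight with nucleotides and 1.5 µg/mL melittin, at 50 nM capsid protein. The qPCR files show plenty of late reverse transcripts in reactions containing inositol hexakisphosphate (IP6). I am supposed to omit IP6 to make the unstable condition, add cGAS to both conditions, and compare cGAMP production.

These transcripts arise because melittin opens the envelope and lets nucleotides reach the core. But DNA synthesis can need less melittin than IP6 dependence does. Below about 2.5 µg/mL at our particle input, late DNA can form without added IP6, possibly because leftover membrane protects the core. Calculating how far the packaged IP6 is diluted would miss that. My "unstable" capsids might therefore hold together, leaving cGAS with two nearly identical samples. I need to settle the dose first.

1. I will fix capsid protein at 50 nM in 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.
2. Taking 10 µg/mL melittin as my provisional dose, I will run 1, 2.5, 5, 10 and 20 µg/mL, each with and without 40 µM IP6, for 16 hours at 37°C. Controls will lack melittin or dNTPs.
3. I will measure early and late DNA, then divide late copies with IP6 by late copies without it. A denominator at the no-dNTP background makes that ratio a lower bound.
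4. I will pick a dose where the ratio has reached a high plateau and the supplemented yield is still strong. This is the choice that matters most.
5. I will test that dose on cGAS with naked DNA, since melittin can inhibit this stage above about 25 µg/mL.

If late DNA persists without IP6, I will confirm that it requires dNTPs, excluding plasmid carryover, and then raise melittin. A fall only in the unsupplemented reaction would point to insufficient membrane disruption.

The evidence for the low-dose effect is thin, and the membrane explanation is unproven. Melittin lot, particle concentration and contaminating lipid may move the threshold, so I will rely on my own titration.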